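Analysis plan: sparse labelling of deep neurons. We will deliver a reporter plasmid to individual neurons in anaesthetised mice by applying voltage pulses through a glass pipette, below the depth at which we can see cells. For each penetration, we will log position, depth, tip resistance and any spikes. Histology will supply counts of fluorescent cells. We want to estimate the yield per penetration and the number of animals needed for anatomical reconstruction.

Each labelled cell arises from two events: the tip finds a neuron, and that neuron survives electroporation to express plasmid. Resistance reports only contact. Pipettes containing saline or artificial cerebrospinal fluid find cells normally, yet can label none.

We will therefore use internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm), with dye and 50–300 ng/µl plasmid, filtered.

Advancement will stop at 8–10% above baseline resistance. Silent contacts will receive single 2–5 ms pulses of 10–200 nA and be rejected if they never spike. Electroporation will start near −12 V, using 0.5–2 ms pulses at 50 Hz for one second.

Yield will be labelled neurons divided by all penetrations, provisionally one in six. Animals required equal cells needed ÷ (penetrations per animal × yield × usable fraction), plus pilots.

Because support for this solution comes from one laboratory, we will first examine two or three brains after 4–7 days and update both rates. Good contacts without labelling will prompt solution and plasmid checks.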